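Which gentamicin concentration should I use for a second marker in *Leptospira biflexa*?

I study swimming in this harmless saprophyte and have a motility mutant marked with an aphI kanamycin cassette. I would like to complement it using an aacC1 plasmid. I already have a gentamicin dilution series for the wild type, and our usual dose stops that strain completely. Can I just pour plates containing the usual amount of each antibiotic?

Best answer: Repeat the series on the mutant first, because the wild type cannot reveal protection from the resident marker. In *Borrelia burgdorferi*, PflgB-aphI can raise the gentamicin minimum inhibitory concentration (MIC) about fourfold, so selection needs at least 80 µg/mL instead of the customary 40. The evidence is narrow, and neither the effect nor those doses can be assumed for *Leptospira*.

Set up duplicate twofold dilutions around your usual dose, including drug-free wells. Inoculate equal numbers of your mutant, the wild type, and an aacC1 carrier into separate series. Use your normal medium and temperature. Once the drug-free wells have grown, inspect at least five dark-field views per well, and check again several days later. The MIC is the lowest concentration without growth or motile cells.

Keep kanamycin unchanged, and choose gentamicin at or above the mutant's MIC but well below the carrier's. Double the mutant's MIC is a sensible, unvalidated starting point. Verify it on your plates, keep an equally dense no-DNA control for the whole incubation, and confirm colonies by PCR.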